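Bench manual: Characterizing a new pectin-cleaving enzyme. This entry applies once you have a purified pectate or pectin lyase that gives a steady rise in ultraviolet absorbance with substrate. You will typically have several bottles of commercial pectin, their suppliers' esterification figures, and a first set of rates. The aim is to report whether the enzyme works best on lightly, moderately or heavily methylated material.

1. Measure the chain length of every pectin before interpreting any rate. Use size-exclusion chromatography with pullulan standards, record apparent number-average molecular weight (Mn), and flag broad or low-mass peaks. Size can outweigh methylation as a predictor, so a fragmented product can create a false preference.

2. Build the collection to roughly fifteen sized products, including polygalacturonic acid and several with similar methylation. This overlap helps separate the two properties. Leave out rhamnogalacturonans, which have another backbone.

3. Verify composition, since labels can be wrong. Determine galacturonic acid (GalA) colorimetrically, then saponify and measure methanol and acetate. Express each as mole percent of GalA to obtain methylation (DM) and acetylation (DA).

4. Collect initial rates at 232–235 nm, beginning with 0.5 mg/mL pectin, pH 8 and 1 mM calcium. Uniform conditions keep the rates comparable.

5. Scale predictors as z = (value − mean)/SD so their effects can be compared. Fit rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA. The square permits a peak at intermediate DM. If products are scarce, drop DA first, particularly below about 4%. With just a handful, compare size-matched products instead, as extra wells add no substrates.

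6. Confirm that DM and Mn do not track each other closely, and repeat the fit with each pectin withheld. One bottle can carry the whole conclusion. Evidence for the size effect is correlational and some enzymes lack it, so rely on your own estimate.

7. Assay three pectins of similarly high Mn, near 0, 55 and 80% DM, at 0.01–2 mg/mL. Fit v = Vmax·S/(Km + S) and compare Km and Vmax/Km. Methylation can move Km tenfold while changing Vmax much less, so preferences can vanish or reverse with concentration. Without saturation, report only Vmax/Km. Declining rates at the top may reflect calcium-induced thickening.

8. Graph activity against measured DM, showing Mn and concentration. Claim only a preference supported by both size control and kinetics. The placement of methyl groups along the chain remains unresolved.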